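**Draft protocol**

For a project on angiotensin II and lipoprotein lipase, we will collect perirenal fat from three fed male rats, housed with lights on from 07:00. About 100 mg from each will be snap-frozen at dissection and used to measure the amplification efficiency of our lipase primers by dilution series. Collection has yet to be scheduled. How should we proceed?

**Comments**

Unspecified donor history often matters, since living samples retain its effects. Even yeast fares worse near starvation after a longer wait in slow culture. In fed rats' fat explants, angiotensin II lowers lipase mRNA after collection six or twelve hours past lights-on, but not at lights-on or mid-dark, probably through differences in phospholipase C β4.

That problem requires live cells responding to a hormone. Your samples are frozen immediately, and efficiency comes from the slope across dilutions, regardless of the tissue's responsiveness.

1. Dissect at any convenient hour and freeze promptly.
2. Extract RNA, treat it with DNase and make cDNA.
3. Run five fourfold dilutions in triplicate, with no-template controls.
4. Plot Ct against log₁₀ input, and calculate efficiency as 10^(−1/slope) − 1.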